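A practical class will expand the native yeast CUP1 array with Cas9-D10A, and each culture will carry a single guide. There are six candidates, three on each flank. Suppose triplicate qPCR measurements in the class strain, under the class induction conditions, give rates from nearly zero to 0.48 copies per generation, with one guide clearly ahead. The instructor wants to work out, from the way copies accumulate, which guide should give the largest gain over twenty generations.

Each culture carries only one guide. Its measured rate is r = (final copies − starting copies)/generations, so the expected gain over g generations of comparable induction is r × g. With g fixed, the largest r gives the largest gain.

Solo rankings can mislead when both CUP1 flanks are nicked together, because a strong guide can do better with a weaker partner than with another strong one. Here there is no partner, so r already measures the very treatment being used. Choose the top guide, and expect about 0.48 × 20, or roughly ten, added copies.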